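A biologist chilling young fruit flies under short days would naturally assume that their ovaries shut down more completely with every week. Actually, yolk is scarcest at around three weeks and then returns, probably as dormancy loosens. The broader point is that an effect can recede while its trigger is still being applied.

Psychologists face a related scheduling decision.

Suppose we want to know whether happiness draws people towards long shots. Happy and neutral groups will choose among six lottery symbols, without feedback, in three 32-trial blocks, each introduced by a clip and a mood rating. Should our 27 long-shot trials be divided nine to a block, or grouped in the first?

Dividing them assumes that continued treatment buys continued influence, just what fails in the flies. With clips in place of cold and betting in place of egg arrest, later measurements could water down a real effect until we miss it. Flies need weeks to reach their strongest response, but mood's influence on such choices is greatest early.

Nobody knows why, but repeated clips can keep changing how people say they feel while changing their choices ever less. The even split may surrender a third to a half of the effect. Group all 27 trials after the first clip, declare that comparison the primary test in advance, and move secondary questions later.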